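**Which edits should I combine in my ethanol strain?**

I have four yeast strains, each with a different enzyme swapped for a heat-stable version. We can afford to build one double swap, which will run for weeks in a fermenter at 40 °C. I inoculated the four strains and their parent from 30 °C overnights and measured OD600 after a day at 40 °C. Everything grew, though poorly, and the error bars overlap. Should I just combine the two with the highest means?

**Best answer**

Carry all five strains through about a week of daily transfers at 40 °C before ranking them. Your fermenter needs lasting growth, and a swap that provides it can look just like the parent for the first day or two. Your present ranking could be mostly noise.

One possible reason, which has not been tested, is that every strain starts out using enzymes and lipids from the cool overnight. Each cell retains roughly 1/2^n of that material after n doublings. Leaving a saturated flask for another day adds few doublings, so you need fresh medium.

1. Grow five colonies of each strain separately in YPD at 30 °C. These become 25 lineages that you never pool.
2. Start each at OD600 0.1 in 20 mL of YPD. Shake at 200 rpm and hold 40 °C to within 0.5 °C.
3. Read the density every 24 hours and dilute back to 0.1. The volume to carry over is 0.1 × 20 mL / measured OD600, so a reading of 2.0 would call for 1 mL of culture and 19 mL of medium.
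4. Complete seven passages even if the early ones are tied. Plot them all, and add more if any strain is still trending. Little is known about how the delay varies among edits, so let your plots decide.
5. Decide now to average the final three stable passages within each lineage. Compare each candidate's five averages with the parent's by a two-sided Welch's t-test, allowing for the four comparisons. Successive days are not independent replicates.
6. Favour swaps that lead on consecutive days and across lineages. If a single lineage leaps ahead, suspect a mutation and retest with independent transformants.

A matching series at 30 °C will tell you whether the gains are specific to heat. If two swaps hold up, combine them and test the double in the same way, since their benefits need not add.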